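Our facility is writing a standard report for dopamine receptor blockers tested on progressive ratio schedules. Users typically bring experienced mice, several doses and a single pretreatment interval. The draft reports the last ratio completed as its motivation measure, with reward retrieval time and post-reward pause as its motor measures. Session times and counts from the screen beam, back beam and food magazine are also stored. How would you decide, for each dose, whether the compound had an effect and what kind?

Give spontaneous movement its own verdict. As drafted, your report could declare "no effect, no motor impairment" for mice that have lost something like a quarter of their activity. Retrieving food and resuming work are highly practised, and such behaviour can withstand a degree of dopamine blockade that already suppresses ordinary locomotion. I would organise the report as follows.

1. Ask users to predict task performance and movement in separate fields. Near the threshold of effective exposure, the starting expectation should be less movement with unchanged breakpoint and latencies.

2. Require vehicle sessions belonging to each compound. A shared historical control can differ enough to create or conceal an effect. Discourage benchmarks from lever tasks, which often show stronger suppression.

3. Report screen, back and magazine activity individually as counts ÷ session minutes, each paired with the animal's vehicle value. Raw totals mix movement with how long the mouse persisted.

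4. Where activity declines and breakpoint stays level, enter "active, with trained performance preserved". Advise trying a longer pretreatment interval before any dose increase, because an effect on breakpoint may emerge later.

5. Where breakpoint changes and only the screen beam follows it, enter "consistent with altered task engagement". Where all three zones decline, enter "general motor suppression suspected", and state that any loss of breakpoint cannot be assigned solely to motivation.

6. Reserve "no effect detected" for doses at which both activity rates and task measures hold. Mark interpretations as provisional until a second compound acting on that receptor agrees.

Add a note that the supporting evidence is slim. Resistance through training is a plausible account that remains unproven, and beam data cannot locate a drug's action in the brain. Movement will not be the first thing affected under every regimen. Users with newly trained animals, more demanding responses or different drug classes should pilot both sets of measures to learn which is more sensitive.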